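A plant scientist would naturally assume that matching X-ray spectra from a leaf's zinc hotspots and its background describe the whole leaf. Yet bulk tissue can show different zinc chemistry, possibly because even the background points must be fairly zinc-rich to be readable. Measurements with the same entry requirement agree while leaving out the same things.

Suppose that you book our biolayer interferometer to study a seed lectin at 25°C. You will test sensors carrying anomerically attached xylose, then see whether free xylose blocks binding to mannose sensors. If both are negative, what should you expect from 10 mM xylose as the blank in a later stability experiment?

You would be predicting general inactivity from two restricted views, and anything outside both stays unseen. The readable leaf points correspond here to sites that accept tethered sugar, since even your competition run depends on a tethered reporter. Xylose may well be inert, but if it binds elsewhere, your blank could cancel real stabilisation.

Neither format detects a separate pocket enclosing the anomeric hydroxyl, and such binding can equal the main ligand's in strength. Nobody knows how common this is, so book our calorimeter before adopting the blank. Bring 50 µM lectin and 20–50 mM xylose, mannose and alternative sugars in matched buffer. We will subtract dilution heats and repeat flat titrations at a second temperature.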